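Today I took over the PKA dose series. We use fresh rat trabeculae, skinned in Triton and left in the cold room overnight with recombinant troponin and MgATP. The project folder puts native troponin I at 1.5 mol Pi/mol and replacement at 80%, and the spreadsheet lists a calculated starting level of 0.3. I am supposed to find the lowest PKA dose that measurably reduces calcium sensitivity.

The phosphate in an exchanged trabecula comes from leftover native troponin and, probably, from retained kinases working on the replacement overnight. The spreadsheet counts only the first source: (1 − 0.8) × 1.5 = 0.3. The real level could be much higher, and a small PKA dose might then seem to do nothing.

That mechanism is an inference, so I will check our tissue on a Phos-tag Western. From the bands with zero, one and two phosphates, I get mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P). Anything well above 0.3 points to phosphorylation during exchange.

Unless the level is already low, I will strip the phosphate just before measuring, leaving little time for it to return. Each mounted, exchanged muscle gets three rigor washes, three EGTA-free rigor washes with 1 mM MnCl₂, and a room-temperature hour in that buffer with 3,000 units/mL lambda phosphatase. Three relaxing washes of ten minutes follow, then length adjustment and the baseline curve. My target is under 0.1. Since other PKA substrates get stripped too, the threshold may reflect several proteins.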